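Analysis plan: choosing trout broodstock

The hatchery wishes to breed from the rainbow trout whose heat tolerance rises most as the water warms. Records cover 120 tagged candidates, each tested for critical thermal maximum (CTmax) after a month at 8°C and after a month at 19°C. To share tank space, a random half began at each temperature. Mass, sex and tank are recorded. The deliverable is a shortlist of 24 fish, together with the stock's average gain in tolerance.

Candidates will be ranked within their starting group. Warm acclimation and testing can leave CTmax about a degree higher after a month of cold, whereas prior cold appears not to shift warm readings. A pooled ranking could therefore select cold starters for their schedule, despite randomization.

1. We will fit `CTmax ~ temperature * order + log(mass) + sex + (1 | fish)`, adding tank effects where replicated. Period is omitted because it duplicates the interaction.
2. We will estimate the order difference separately at 8°C and 19°C, with confidence intervals. This checks whether a pattern supported only in killifish applies here.
3. A gap confined to 8°C will suggest lingering warm effects, although time effects remain possible. The average gain will then come from first-month measurements, since pooling retains half the bias.
4. We will calculate individual gains as warm minus cold and provisionally shortlist twelve fish per group.
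5. We will model variances separately by temperature if they differ. If cold values vary more, the report will state that they largely determine the ranking.

Future candidates will all be tested cold first.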